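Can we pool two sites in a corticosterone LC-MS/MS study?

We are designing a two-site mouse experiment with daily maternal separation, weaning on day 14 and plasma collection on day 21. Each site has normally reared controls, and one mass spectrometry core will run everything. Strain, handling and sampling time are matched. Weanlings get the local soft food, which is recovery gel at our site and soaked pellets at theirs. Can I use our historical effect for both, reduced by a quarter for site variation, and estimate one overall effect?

Best answer: Match the food first, because your sites may be running different treatments. Recovery gel that is low in protein and lacks vitamins can, as the sole food, reduce weight and raise corticosterone, possibly through malnutrition. Soaked complete pellets can leave both near control levels. Your partner's true effect could therefore be about zero, which a reduction by a quarter does not cover. Pooling would blur the two responses, and diet would be inseparable from site. A shared spectrometer cannot fix a difference that arises in the animals.

Read your gel's composition sheet, since some products are complete, and choose one diet. Pellets suit a question about separation with adequate nutrition, perhaps with stress reactivity as the outcome. Incomplete gel is more likely to raise resting corticosterone, but models combined separation and nutritional stress and needs agreed humane growth endpoints. Match formulation, amount, feeding window and chow access.

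The supporting evidence comes from one strain at day 21, so pilot the candidate diets against controls at both sites, with several litters per group. Then allow roughly 16 × (SD of litter means/difference)² litters per group for 80% power at two-sided 0.05. If the difference is near zero, reconsider the diet or outcome.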